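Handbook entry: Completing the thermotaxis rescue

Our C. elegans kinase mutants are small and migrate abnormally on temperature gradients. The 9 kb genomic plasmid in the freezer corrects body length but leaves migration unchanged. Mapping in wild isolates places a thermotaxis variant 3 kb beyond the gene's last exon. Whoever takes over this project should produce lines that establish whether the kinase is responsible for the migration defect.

The plasmid corrects one phenotype but misses the one linked to an outside variant, which suggests long-range regulation.

1. Verify the migration defect with independent alleles and complementation tests, so that failed rescue is interpretable.
2. Begin with overlapping fosmids reaching roughly 25–40 kb both upstream and downstream. This choice matters most. Merely adding the mapped region could omit essential elements that are identical between isolates and thus invisible to mapping.
3. Inject about 10 ng/µL of each together with a fluorescent marker, allowing them to recombine in arrays.
4. Run single-fosmid, plasmid and marker-only controls, because less DNA may suffice and markers can affect behavior.
5. Score length and migration separately in at least three lines per mixture, three or more times each, because arrays vary.
6. After rescue, trim both ends, since these distances are borrowed from one locus and may be excessive. Test a kinase-disrupted version to exclude neighboring genes.
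7. Without rescue, widen the span or try complex genomic carrier DNA, because missing elements and silencing remain possible.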